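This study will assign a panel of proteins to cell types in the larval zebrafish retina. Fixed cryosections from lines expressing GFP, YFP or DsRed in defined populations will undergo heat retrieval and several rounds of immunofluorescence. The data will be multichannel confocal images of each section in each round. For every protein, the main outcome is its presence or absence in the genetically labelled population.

Panels are commonly designed as though retrieval clears every fluorescent protein. Although GFP can be quenched, YFP and DsRed can withstand both boiling and lithium borohydride. They then mimic 488 and 555 staining in precisely the cells of interest, and may account for all of it. Because the evidence comes from a few lines and other laboratories report mixed outcomes, each line will be checked first.

1. We will image unstained sections before and after 20 minutes at about 100°C in 10 mM sodium citrate (pH 6), and again after bleaching, at the staining exposures. Treated non-transgenic siblings will define background.

2. Any reporter remaining above background will keep its channel throughout and serve as a cell marker. YFP will then exclude 488 dyes, and DsRed will exclude 555 dyes. Affected targets will move to far-red or to non-transgenic siblings.

3. Channels shown to be fully quenched will be reused. Quenched GFP will be recovered with anti-GFP in the closing round, as that signal can be hard to remove.

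4. Inactivation will be tested dye by dye. We will use 1–2 mg/ml lithium borohydride under white light for 30 minutes, expecting CoraLite dyes to bleach and Alexa Fluor 488 and 647 to diminish. Alexa Fluor 555 will receive citrate at 60°C for 20–30 minutes. Images taken afterwards will be inspected for carryover.

5. Faint targets will be stained early and stubborn labels last. Where primaries share a host, secondaries will be confined to the first round, with directly conjugated primaries following. DAPI will guide registration.

6. A labelled population will be scored positive only when signal occurs in a channel free of reporter, or in non-transgenic tissue, and is absent from same-line controls lacking primary. Signal sharing a channel with surviving reporter will be reported as undetermined, however convincing its pattern. Signal in reporter-negative cells will be scored subject to antibody validation.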